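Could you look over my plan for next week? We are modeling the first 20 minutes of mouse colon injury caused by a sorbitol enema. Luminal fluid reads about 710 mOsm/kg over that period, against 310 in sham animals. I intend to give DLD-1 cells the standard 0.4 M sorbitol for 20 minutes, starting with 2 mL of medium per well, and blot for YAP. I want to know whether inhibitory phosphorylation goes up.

Your dose is appropriate. Standard doses mislead when the tissue's osmotic rise is small, as in regeneration after dextran sulfate sodium, which corresponds to about 0.1 M sorbitol. Twenty minutes at that level reduces YAP phosphorylation via OXSR1, apparently without NLK, and boosts target genes, while 0.2 M or more increases phosphorylation. Your difference is 710 minus 310, or 400 mOsm/kg, so 0.4 M matches the tissue and sits well above the likely crossover.

Go ahead as planned. Dissolve sorbitol in medium at 1 M and add 1.33 mL to each 2 mL well. Add an equal volume of plain medium to controls seeded at the same density. Lyse at 20 minutes with phosphatase inhibitors present, and normalize phospho-S127 and phospho-S381 to total YAP. Expect both to increase as LATS is activated. Some YAP may still enter the nucleus briefly through NLK, which would not contradict your blot.

Reports on osmotic YAP responses are mixed across labs, so confirm the direction in independent cultures of your line.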